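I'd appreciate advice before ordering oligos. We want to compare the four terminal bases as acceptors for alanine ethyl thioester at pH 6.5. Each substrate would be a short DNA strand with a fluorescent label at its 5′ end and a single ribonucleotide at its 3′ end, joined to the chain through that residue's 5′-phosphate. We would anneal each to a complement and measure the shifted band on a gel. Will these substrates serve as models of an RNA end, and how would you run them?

The phosphate on your ribonucleotide links it to the preceding residue, which makes it a diester, just as in RNA. Trouble arises when a free nucleotide such as 5′-AMP represents the terminus, because a phosphate monoester or polyphosphate strongly suppresses acylation of the diol. People screening monomers should use the plain nucleoside and, as reports from different labs conflict, test it beside 5′-AMP and a duplex. Your terminal residue carries neither of those groups, so the ordinary duplex assay applies.

1. Order the four substrates and their complements with the same geometry at the reacting end. A template overhang can raise terminal acylation by up to about half relative to a nicked duplex, which could be mistaken for a base preference. Also order a control ending in a 3′-phosphate and an unlabelled competitor to capture each complement.
2. Anneal the strands to give final concentrations of 0.5 µM labelled strand and 0.6 µM complement, in 500 mM KCl and 200–400 mM MES.
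3. Add thioester to 200 mM, leaving its amine unprotected, since the N-acylated compound is unreactive. Check that the complete mixture is at pH 6.5, then incubate for 16 hours. Treat the control identically, and include a sample without thioester to mark the starting band.
4. Add 30 equivalents of competitor, wait 5–10 minutes, and quench.
5. Separate the products on a denaturing gel in pH 5.2 acetate buffer pre-cooled to 1 °C. Cold, acidic conditions help the ester survive the run.
6. For each lane, divide the shifted band's fluorescence by the sum of the shifted and unshifted bands. The 3′-phosphate control should give very little product, which places the reaction at the terminal diol. Compare the bases across replicate reactions.

Your substrates suit the question, so order them as designed and read their yields directly as terminal acylation.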